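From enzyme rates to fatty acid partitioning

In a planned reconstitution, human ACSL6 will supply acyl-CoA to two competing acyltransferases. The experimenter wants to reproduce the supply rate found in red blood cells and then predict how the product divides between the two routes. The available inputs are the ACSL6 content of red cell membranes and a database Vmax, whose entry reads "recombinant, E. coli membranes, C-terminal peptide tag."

Remeasure that Vmax before setting the supply rate. ACSL6 bearing a short C-terminal tag remains active but can run about tenfold slower than its N-terminally tagged equivalent, an error that could distort the predicted partitioning. Tag the full-length protein at its N-terminus, add nothing after its final residue, and fit background-subtracted rates per amount of ACSL6. No fixed correction is reliable, since the evidence is sparse and differs among laboratories. Test the effect with separately expressed C-terminally tagged and untagged controls, and adopt the untagged parameters if the constructs disagree.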